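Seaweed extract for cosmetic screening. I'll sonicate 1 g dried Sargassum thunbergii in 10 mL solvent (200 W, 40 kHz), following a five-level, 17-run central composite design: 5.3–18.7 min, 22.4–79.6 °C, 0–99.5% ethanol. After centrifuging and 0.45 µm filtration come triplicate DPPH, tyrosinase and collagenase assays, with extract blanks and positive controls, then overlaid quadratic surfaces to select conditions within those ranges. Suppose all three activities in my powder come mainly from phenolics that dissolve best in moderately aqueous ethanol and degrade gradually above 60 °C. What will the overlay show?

The overlay should show one broad region where all three activities are high together, roughly at 40–70% ethanol, 55–65 °C and the middle to longer sonication times. The data will set the exact boundaries.

The surfaces will resemble one another because all three assays are following the same pool of phenolics. Ethanol should give the strongest curvature, with recovery falling towards both pure water and nearly pure ethanol. Warming improves diffusion and solubility until degradation offsets the gain. Since that loss is gradual and exposure lasts under 19 minutes, I expect a plateau or gentle decline at the hot end, most visible in longer runs. Time should matter least, with diminishing returns as the accessible phenolics dissolve.

Could pigments extracted at high ethanol distort the absorbance readings and shift the overlap? They would need to go uncorrected, and the extract blanks subtract their colour, so they should not move it appreciably.

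There should be little trade-off among the activities. I'll choose a point near the middle of the shared region and confirm the predicted values with a fresh extraction.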